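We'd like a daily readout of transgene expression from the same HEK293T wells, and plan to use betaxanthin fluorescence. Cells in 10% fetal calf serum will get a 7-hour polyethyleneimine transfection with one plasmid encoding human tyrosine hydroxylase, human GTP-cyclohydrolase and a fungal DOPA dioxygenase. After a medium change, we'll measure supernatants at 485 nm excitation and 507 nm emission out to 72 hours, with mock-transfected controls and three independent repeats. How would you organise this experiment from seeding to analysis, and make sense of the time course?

This should work as a daily, non-destructive readout, provided you treat the signal as accumulated product.

Seed a day ahead to reach roughly 60% confluence, with triplicate reporter and mock wells plus cell-free blanks. Transfect for 7 hours, change to phenol-red-free medium with the same serum, and call that time zero. At 0, 24, 48 and 72 hours, read a small aliquot in a black plate at fixed gain, using bandwidths narrow enough to separate 485 from 507 nm. Replace the volume and protect cultures from light. Subtract time-matched mock values, correct for sampling, and average wells within each repeat, giving n = 3.

Expect a small signal at 24 hours and a clear rise over 48 to 72 hours. The enzymes must first accumulate: GTP-cyclohydrolase supports cofactor synthesis, tyrosine hydroxylase makes L-DOPA, and the dioxygenase yields betalamic acid, which condenses with amines. Because pigment collects in the medium, daily increments track pathway activity better than totals do. A late plateau means net production has slowed, although the enzymes may still be present.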